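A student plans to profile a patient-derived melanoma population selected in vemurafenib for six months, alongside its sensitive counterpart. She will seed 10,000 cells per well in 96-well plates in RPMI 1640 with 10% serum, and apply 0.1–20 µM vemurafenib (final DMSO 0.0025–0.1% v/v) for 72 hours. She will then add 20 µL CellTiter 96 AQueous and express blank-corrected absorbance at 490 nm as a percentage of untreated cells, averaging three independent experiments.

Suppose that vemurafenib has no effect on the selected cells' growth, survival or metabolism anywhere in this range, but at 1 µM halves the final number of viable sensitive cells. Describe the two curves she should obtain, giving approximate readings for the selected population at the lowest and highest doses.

Consider what a selected cell experiences in the top-dose well. It attaches in complete medium, then spends three days with a drug that, by your assumption, does nothing to it, plus 0.1% DMSO. Because the solvent rises with dose and the reference is untreated cells, any solvent toxicity would look like a drug effect. To bend the curve appreciably, though, it would need to cost perhaps 10% of the signal. Melanoma cultures generally tolerate 0.1% well, with trouble usually starting at roughly 0.5–1%. I'd expect a few percent at most, which a 0.1% vehicle well would document.

The cell also keeps dividing, so 10,000 cells might become roughly 40,000–80,000 by the time the reagent arrives. Crowding or overlong colour development could compress the signal. For the selected population, every well experiences that equally, so the ratio is unaffected. A sensitive cell, by contrast, loses ERK signalling within hours and then slows, arrests or dies, leaving its well less crowded than the control. Compression could slightly understate that inhibition, but would not erase it when the plate is read in the linear range.

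She should therefore obtain an essentially flat curve for the selected population, reading about 100% at 0.1 µM and about 100% at 20 µM, within ordinary scatter. Its IC50 is not reached and should be reported as greater than 20 µM. The sensitive curve should start near or somewhat below 100%, fall through roughly 50% at 1 µM and probably continue down to a plateau whose height the information given doesn't fix.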